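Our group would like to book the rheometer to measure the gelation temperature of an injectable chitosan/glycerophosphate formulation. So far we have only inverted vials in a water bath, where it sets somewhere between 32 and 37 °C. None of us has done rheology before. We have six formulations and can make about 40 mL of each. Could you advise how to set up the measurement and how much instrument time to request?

Request three days: half a day for training and trial runs, then about an hour per loading for triplicate temperature ramps, plus a few tests at 37 °C. Your 40 mL is plenty.

Ask for Peltier temperature control, 40 mm parallel plates (ideally sandblasted) and a solvent trap. A 1 mm gap takes about 1.3 mL. If samples are too runny, reduce it to 0.5 mm.

Load cold, rest for five minutes, then heat from 15 to 50 °C at 1 °C/min, oscillating at 1 Hz and 1% strain. During training, run a strain sweep on a set gel to confirm that 1% is in the linear range. Report the temperature where the elastic modulus (G′) overtakes the viscous modulus (G″). If G′ starts higher, use the onset of its steep rise.

Gelation also depends on time, so the ramp may read higher than your vials did. For your best two or three formulations, jump to 37 °C and hold for 30 minutes to measure setting time, which better reflects injection. If bookings are tight, one ramp each plus training fits into a long day.

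Use a fresh sample for every run, as gelation doesn't fully reverse. Mix on the day, keep everything on ice, record the pH and standardize the delay between adding glycerophosphate and loading.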